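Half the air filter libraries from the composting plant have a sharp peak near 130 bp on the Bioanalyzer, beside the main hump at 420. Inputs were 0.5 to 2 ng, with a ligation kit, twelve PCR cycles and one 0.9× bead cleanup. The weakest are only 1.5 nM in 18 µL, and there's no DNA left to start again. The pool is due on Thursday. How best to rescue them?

The 130 bp peak is almost certainly adapter dimer, which is common at low input and clusters preferentially. If the libraries are already indexed, pool first and then clean, so the weakest aren't handled alone.

1. Quantify each from its 200 to 1,000 bp region, since Qubit and qPCR both count dimer.

2. Pool the affected libraries by that molarity, keeping a third to half of each in reserve.

3. Bring to at least 50 µL and clean with 0.8× beads. Wash twice with fresh 80% ethanol, avoid overdrying, and elute in 15 to 20 µL to concentrate.

4. Rerun the Bioanalyzer, aiming for under about 0.5% dimer by molarity on a patterned flow cell. Repeat the cleanup if needed, allowing for roughly 20 to 30% loss each round.

5. Quantify by qPCR and combine with the clean libraries.

If the yield is too low, run three or four cycles with P5 and P7 primers and clean again. Do this only after removing the dimer, which amplifies more efficiently. Gel selection is the last resort because recovery is poorer. Ask the facility for its true minimum today, as it may be below the stated requirement.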